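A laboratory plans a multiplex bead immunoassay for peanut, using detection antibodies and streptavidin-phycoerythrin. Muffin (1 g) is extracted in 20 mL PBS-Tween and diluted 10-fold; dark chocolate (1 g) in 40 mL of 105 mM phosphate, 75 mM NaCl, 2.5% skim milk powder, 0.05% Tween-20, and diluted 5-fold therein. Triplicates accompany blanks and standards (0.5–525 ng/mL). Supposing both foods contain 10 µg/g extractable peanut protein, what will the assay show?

In a sandwich bead assay, antibodies on a colour-coded bead capture peanut protein from the extract. After washing, biotinylated detection antibodies bind the captured protein, and streptavidin-phycoerythrin makes it fluoresce. The signal therefore follows the peanut concentration in the well, which is read from the standard curve and converted back to the amount in the food.

Each 1 g portion contains 10 µg of extractable peanut protein. For the muffin, extraction into 20 mL gives 500 ng/mL, and the 10-fold dilution gives 50 ng/mL. For the chocolate, extraction into 40 mL gives 250 ng/mL, and the 5-fold dilution also gives 50 ng/mL. Both foods have been diluted 200-fold overall, and both fall comfortably within the standards.

The chocolate buffer does contain roughly 9 mg/mL of milk protein, over 100,000 times the peanut concentration, so could that interfere with binding? To matter, it would have to cross-react with the peanut antibodies or prevent them from capturing their target. Milk proteins are unrelated to peanut storage proteins, and skim milk at a few percent is a routine immunoassay blocker precisely because specific binding continues in its presence. Unbound material is also washed away before detection. Here the milk is useful, since it takes up cocoa polyphenols that would otherwise bind peanut protein and reduce recovery. It would swamp a measurement of milk allergen, but peanut is read on its own beads. The salt, phosphate and Tween concentrations are all compatible with antibody binding.

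The assay should show clear peanut positives for both foods, well above the blanks and with similar background-subtracted fluorescence. Each should read about 50 ng/mL, within ordinary assay variation, which corresponds to about 10 µg/g (10 ppm) of peanut protein in both the muffin and the chocolate.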